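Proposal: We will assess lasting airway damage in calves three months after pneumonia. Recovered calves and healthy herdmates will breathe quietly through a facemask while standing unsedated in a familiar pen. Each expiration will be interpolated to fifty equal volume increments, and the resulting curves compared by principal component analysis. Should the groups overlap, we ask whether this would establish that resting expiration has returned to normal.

Review: The interpolation weights each part of the record by what it contributes to the total. A long interval that contributes little survives as only a point or two, so the statistics that follow will scarcely register it.

Here, a calf that released the last twenty-fifth of its breath very slowly would have that whole interval represented by two increments. Overlap could then be mistaken for recovery.

There is a precedent in awake dogs, whose severe bronchial collapse can yield rapid early emptying and an extended low-flow tail without flow-volume scooping. Whether these calves have a tail is unknown, and the proposal should test for one before claiming normality. Please retain the time base and plot flow and remaining volume against it for five to ten steady breaths. Report the proportion of expiration that follows the drop below 25% of peak flow, and the volume-time area divided by tidal volume times expiratory time. A concealed tail should raise the proportion and reduce the area relative to herdmates, provided that leaks and resting pauses are excluded.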